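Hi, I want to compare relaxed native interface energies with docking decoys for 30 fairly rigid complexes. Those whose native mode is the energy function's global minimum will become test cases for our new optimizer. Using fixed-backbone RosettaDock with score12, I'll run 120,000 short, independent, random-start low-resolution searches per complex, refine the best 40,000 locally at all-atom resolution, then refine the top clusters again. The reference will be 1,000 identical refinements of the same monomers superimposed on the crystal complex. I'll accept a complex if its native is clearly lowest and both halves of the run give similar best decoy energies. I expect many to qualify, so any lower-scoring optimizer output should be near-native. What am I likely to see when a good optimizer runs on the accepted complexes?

Your test needs the decoy search to find the deepest non-native minima, so it is worth asking whether it can. The complexes are fairly rigid and the backbones are fixed, which makes backbone motion a minor concern. Using the same monomers and score function also keeps the energies comparable.

The sampling is much less even. Random-start docking was designed to land somewhere in a broad native funnel and recognize it, which does not require finding every narrow competing well. A few thousand surface positions multiplied by roughly 100,000 orientations at five-degree spacing already gives hundreds of millions of poses, before side chains are considered. Your 120,000 searches each explore a little of that, but they are steered and filtered by a low-resolution score that cannot see the detailed packing score12 rewards. Most surviving poses then get one refinement, while the native gets 1,000 attempts starting in the right place.

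Refining the top clusters again helps, but only for basins that were found and already scored well. A deep well whose first refinement was mediocre is discarded. Agreement between halves does not close this gap either, because both halves share the same filter and can reach the same plateau of easily found minima while missing rarer, deeper ones.

Could the native gap be large enough anyway? For some complexes it may be, but score12 is approximate, and nothing guarantees that the native beats every well-packed alternative. An effective optimizer will seek out precisely those errors. Your acceptance rule establishes only that the native beats the decoys this protocol reached.

I therefore expect a good optimizer to find clearly non-native poses scoring below the relaxed native for a substantial share of the accepted complexes, possibly most, although the fraction cannot be predicted from this design. Treat acceptance as provisional, and check interface RMSD for every lower-scoring output. When a distant pose still wins after identical refinement and scoring, count it as a successful search and remove that complex from your native-is-the-global-minimum set.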